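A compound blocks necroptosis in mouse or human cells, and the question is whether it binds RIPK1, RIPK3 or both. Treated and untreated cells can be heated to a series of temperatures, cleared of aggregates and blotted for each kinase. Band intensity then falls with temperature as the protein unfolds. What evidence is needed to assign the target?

Most people would first compare cellular RIPK3 curves, using GSK′872 as the positive control. But bands measure solubility, so binding registers only if it changes heat-induced aggregation. GSK′872 binds RIPK3 yet leaves the endogenous curve overlapping with vehicle. Since bound and unbound protein can look identical, an unchanged curve excludes nothing.

The decision therefore requires assays where this reference responds. From the outset, measure dye-based melting and kinase activity with recombinant RIPK3 from your species. A compound inactive in both, while GSK′872 works in both, probably spares the kinase domain.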